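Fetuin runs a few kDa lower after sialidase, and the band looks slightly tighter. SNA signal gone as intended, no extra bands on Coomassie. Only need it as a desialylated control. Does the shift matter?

No, the shift is expected, and your control is ready to use. Fetuin carries roughly a dozen or more sialic acids at about 0.3 kDa each, so losing them lowers the apparent mass, and the more uniform glycans tighten the band. The lack of extra bands argues against proteolysis.

As you put it to use:

1. Run equal amounts of untreated fetuin alongside it, so a negative result is clearly due to desialylation.
2. If you will use it with α2,3-specific probes, confirm that your sialidase cleaves that linkage too, as broad-specificity ones do, since SNA reports α2,6.
3. Remove or inactivate the sialidase if the preparation will contact other samples or cells, then freeze it in small aliquots.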